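A pharmacologist would naturally assume that a dose which abolishes a signal once will abolish it again. But LDN-193189 eliminates SMAD1/5 signalling driven by one growth factor, BMP, and merely reduces that driven by another, TGF-β. The pathway can then look dispensable while it is still working. "Fully blocked" describes only the test that was run.

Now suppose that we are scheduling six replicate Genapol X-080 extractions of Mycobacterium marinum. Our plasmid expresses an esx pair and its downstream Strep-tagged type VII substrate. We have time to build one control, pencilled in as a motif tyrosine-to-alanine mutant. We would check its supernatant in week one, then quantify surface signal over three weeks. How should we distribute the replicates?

Notice that we certify the block with one measurement and depend on it in another, where surviving activity may show through. Our mutation is the drug, the supernatant is the BMP test, and the extract is the TGF-β test. All six replicates could agree on almost no signal above background, and all be misleading.

Nobody knows the mechanism, but a motif mutation can end release while leaving Genapol extraction undiminished. So spend your one construction on deleting both esx genes, keeping the promoter, ribosome-binding site and tagged substrate. Use week one to confirm substrate in cells and its absence from both supernatant and extract. Only then run two replicates a week, each beside the deletion.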